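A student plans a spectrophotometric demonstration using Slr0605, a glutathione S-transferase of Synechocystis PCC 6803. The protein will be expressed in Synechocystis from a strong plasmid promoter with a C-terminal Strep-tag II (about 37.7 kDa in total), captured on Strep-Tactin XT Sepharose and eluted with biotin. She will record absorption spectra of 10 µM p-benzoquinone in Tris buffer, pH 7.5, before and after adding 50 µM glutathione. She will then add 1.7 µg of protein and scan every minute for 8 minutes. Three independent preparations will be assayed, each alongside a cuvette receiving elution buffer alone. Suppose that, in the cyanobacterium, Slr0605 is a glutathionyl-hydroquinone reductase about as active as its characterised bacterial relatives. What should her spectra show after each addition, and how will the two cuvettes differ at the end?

p-Benzoquinone absorbs strongly near 246 nm, giving an absorbance of roughly 0.2 at 10 µM in a 1 cm cell. Glutathione adds to it rapidly without an enzyme, forming glutathionyl-hydroquinone and leaving about 40 µM glutathione. The reductase uses a second glutathione to convert this conjugate into hydroquinone and glutathione disulfide, so there is enough for complete conversion.

Could the tag prevent this? Strep-tag II is only eight residues long, the catalytic cysteine lies in the N-terminal domain, and the protein is made in its own host and eluted gently. Serious inactivation is unlikely. Assuming a 1 mL cuvette, 1.7 µg is about 45 pmol of enzyme for 10 nmol of substrate. Complete conversion in 8 minutes requires roughly one turnover every two seconds, a modest demand for this family, so a small loss of activity would only delay the same spectral change.

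On adding glutathione, she should see the 246 nm peak collapse in both cuvettes and a much weaker band appear at roughly 300 to 305 nm. After adding protein, successive scans should show that band declining as one near 288 nm develops, both with absorbances of only a few hundredths. At the end, for all three preparations, the enzyme cuvette should contain mainly hydroquinone, peaking near 288 nm, while the elution-buffer cuvette retains the conjugate's band just above 300 nm.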